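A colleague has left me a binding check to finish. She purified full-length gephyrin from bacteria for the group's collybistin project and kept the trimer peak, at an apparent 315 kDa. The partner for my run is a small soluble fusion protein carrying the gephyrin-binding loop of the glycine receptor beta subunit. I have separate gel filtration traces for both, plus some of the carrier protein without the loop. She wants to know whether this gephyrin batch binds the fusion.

Most people would mix the two in plain buffer and look for co-elution, and I should think briefly about whether that is safe with trimers. It would mislead me if the partner were collybistin. Even without its SH3 domain, collybistin needs gephyrin's higher oligomers or added brain lipids to form an assembly that lasts through the column, probably because that assembly depends on E domains dimerizing. For that job I would want the 1.2 MDa fractions and some lipid.

My partner, though, is the receptor loop. It binds directly to a pocket on the E domain, and ordinary trimeric gephyrin binds it without lipid. I have no reason to repurify or make micelles.

I will mix her trimers with a modest excess of fusion, incubate on ice, spin and inject in the usual buffer. Then I will run the fractions on a gel and see whether the fusion has moved forward into the gephyrin peak. If it has, and the carrier alone stays behind in a parallel mixture, I will tell her the batch binds.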